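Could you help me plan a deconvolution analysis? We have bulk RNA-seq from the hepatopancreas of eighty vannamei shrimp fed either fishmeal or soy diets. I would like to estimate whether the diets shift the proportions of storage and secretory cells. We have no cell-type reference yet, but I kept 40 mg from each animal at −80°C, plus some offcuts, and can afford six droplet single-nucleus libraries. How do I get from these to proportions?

Your estimates will depend on the reference, so secure good nuclei first by omitting the standard Tween-20. This tissue sheds its nuclei as it thaws in buffer. Detergent can then degrade them, even with inhibitors present, leaving you without reliable cell-type signatures.

1. Start with an offcut. Drop it, still frozen, into 1 mL of ice-cold buffer containing approximately 75 mM NaCl, 5 mM Tris-HCl at pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA.
2. Mince for a minute, then pipette with a P1000 and a P200 for half a minute apiece. Strain immediately through 40 µm and then 20 µm mesh.
3. Wash in the same salts with 40 U/mL RNase inhibitor, pelleting at 500 g for five minutes at 4°C.
4. Confirm by staining that nuclei are free and smooth, since this recipe rests on qualitative observations. Mince longer only if you see trapped nuclei.
5. Sequence three animals per diet, annotate the clusters and build signatures.
6. Fit the bulk profiles, excluding genes that differ strongly between matched nuclear and bulk data. Compare the estimated proportions using animals as replicates.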